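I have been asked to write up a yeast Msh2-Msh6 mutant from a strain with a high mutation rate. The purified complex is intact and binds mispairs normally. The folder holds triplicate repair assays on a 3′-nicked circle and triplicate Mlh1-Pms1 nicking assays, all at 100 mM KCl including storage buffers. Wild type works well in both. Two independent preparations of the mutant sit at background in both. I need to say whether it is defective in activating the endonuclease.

Modest salt can make a reconstituted reaction forgiving, so that a poor activator of Mlh1-Pms1 looks normal at 100 mM KCl and shows its weakness only nearer 140 mM. That would matter if I were about to call a mutant proficient from one buffer, or if it passed repair and failed nicking in different buffers. I would then need both assays at two matched salt totals.

Is either true here? This mutant already fails at 100 mM, and it fails both assays at the same total, with carryover counted. There is no apparent proficiency for low salt to have produced, and the biochemistry agrees with the strain. Going to 140 mM could not uncover any further loss in a signal that is already at background.

I will therefore analyze the gels as they stand. For each replicate I will calculate (mutant − background)/(wild type − background), then give the mean and spread for each assay. My conclusion will be that the complex binds mispairs but is defective in endonuclease activation and 3′ nick-directed repair at 100 mM KCl.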